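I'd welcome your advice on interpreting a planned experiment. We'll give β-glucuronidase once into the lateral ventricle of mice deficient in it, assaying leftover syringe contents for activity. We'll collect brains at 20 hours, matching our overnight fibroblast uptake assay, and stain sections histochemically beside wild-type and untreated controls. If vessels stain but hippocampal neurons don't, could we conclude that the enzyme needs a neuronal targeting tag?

A reviewer would first ask whether the enzyme had died during handling, but your syringe assay covers that.

I would ask why cells deep in an organ are being allowed only as long as cells in a dish. A single look cannot distinguish a process that never happens from one that hasn't happened yet. Plant microbiologists run into this when they restore a missing bacterial gene on a plasmid: growth in leaves may recover long after the defect first shows, possibly because expression is altered, so early samples suggest no rescue.

Your fibroblasts supply the short deadline, and your neurons may be the latecomers. You would then underestimate delivery and could spend months building an unnecessary tag.

So that result wouldn't support your conclusion. With another lysosomal enzyme, β-galactosidase, a single ventricular dose gives mainly perivascular staining at 24 hours, and hippocampal neurons turn positive at 48, even though fibroblasts stain within three. I can only suspect a similar lag for your enzyme. Run a pilot at 48, 72 and 96 hours with the dose unchanged, and check its intracellular half-life to judge how much signal waiting might cost. Score neuronal layers, including CA3, independently of vessels. If the problem is timing, the later brains should show neuronal staining without any tag.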